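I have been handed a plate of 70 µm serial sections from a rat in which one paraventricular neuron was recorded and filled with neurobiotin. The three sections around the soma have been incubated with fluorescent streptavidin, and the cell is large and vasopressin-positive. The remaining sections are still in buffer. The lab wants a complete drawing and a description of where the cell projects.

My instinct is to find the axon and call the rest dendrites, but these cells can have several axon-like processes. Stopping at one could hide a central projection.

I will finish fluorescence imaging, including vGluT2 on candidate axons. The streptavidin-treated sections then need biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, and diaminobenzidine.

The step that matters most is listing every process from the soma and proximal dendrites at 100×, verifying each origin through focus, and following each to its end before naming it. Main axons arc past the fornix toward the median eminence, and their branches are collaterals. Other independent processes are axon-like if they contain vGluT2, travel far at constant diameter, or branch extensively into thin beaded strings. Short beaded twigs on dendrites stay unclassified.

I will screen alternate sections outward, then those between. If label vanishes at a myelinated tract, I will search beyond it and mark any connection as inferred. Each class gets its own minimum count. Few such cells have been described, so mine may have only one axon.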